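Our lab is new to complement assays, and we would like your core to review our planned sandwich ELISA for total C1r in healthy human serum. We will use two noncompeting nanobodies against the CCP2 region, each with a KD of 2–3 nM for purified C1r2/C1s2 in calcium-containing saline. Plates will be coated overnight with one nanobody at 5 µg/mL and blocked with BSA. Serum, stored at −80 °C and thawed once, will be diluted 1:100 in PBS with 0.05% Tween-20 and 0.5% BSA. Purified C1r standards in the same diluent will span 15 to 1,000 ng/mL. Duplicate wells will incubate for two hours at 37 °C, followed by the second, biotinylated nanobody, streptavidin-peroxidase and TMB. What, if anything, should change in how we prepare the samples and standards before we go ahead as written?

Is the dilution sensible? Serum contains roughly 50 µg/mL C1r, so dividing by 100 gives about 500 ng/mL. That is within the standards, although the curve may flatten there. Washing before detection should prevent a high-dose hook.

Will the nanobodies meet the same molecule in samples and standards? Not necessarily. The standard is free C1r, whereas most serum C1r sits in the calcium-dependent C1 complex, with C1r2/C1s2 held among the C1q stalks. Your affinities were measured without C1q, so they do not show that both CCP2 epitopes are accessible in serum. Masking could give low results despite an excellent standard curve.

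Won't calcium-free PBS take the complex apart anyway? It may do so partly. However, about 2.4 mM total serum calcium divided by 100 leaves 24 µM, and PBS has no strong chelator. Dilution favors dissociation while residual calcium supports assembly, so I would not count on complete or consistent release. EDTA would remove that ambiguity.

Could chelation cost more signal than it recovers? The nanobodies were characterized in calcium, but C1r binds calcium through its CUB and EGF domains, so I expect CCP2 recognition to survive.

What about activation at 37 °C? C1r could autoactivate and become bound by C1 inhibitor, but the inhibitor attaches to the protease domain and CCP2 remains intact, making this a lesser concern.

What would I change, then? I would add 10 mM EDTA, at pH 7.4, to the diluent for both serum and standards, and preincubate both for 30 minutes at room temperature before loading. I am fairly confident this will make them more comparable, although masking remains an inferred risk. On the first plate, run standards with and without EDTA to confirm that binding survives, and check that treated serum at 1:100, 1:300 and 1:900 gives matching dilution-corrected concentrations.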